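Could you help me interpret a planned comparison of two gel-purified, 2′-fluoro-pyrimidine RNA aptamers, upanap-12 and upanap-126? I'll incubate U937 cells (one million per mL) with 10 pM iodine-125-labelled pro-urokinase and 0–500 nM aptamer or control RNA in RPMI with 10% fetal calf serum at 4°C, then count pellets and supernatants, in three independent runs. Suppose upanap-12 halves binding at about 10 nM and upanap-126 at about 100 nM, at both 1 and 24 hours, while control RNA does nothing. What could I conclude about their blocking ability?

This kind of competition assay grew up around protein ligands and antibodies, and it assumes that the competitor stays intact and available at the concentration you added. RNA in serum might not, so I would first ask whether upanap-126 merely looks weaker because it degrades faster.

To explain the whole gap, about 90% of it would have to disappear within the first hour while upanap-12 survived. Your aptamers are poorly suited to that explanation. The 2′-fluoro pyrimidines protect against the RNase A-type enzymes that rapidly destroy ordinary RNA in serum, and 4°C slows the remaining nucleases. Continuing degradation should also shift the curve much further by 24 hours, yet both midpoints stay put. You would need a rapid, selective loss that then stopped completely, which is unlikely.

The method also assumes that cell-associated counts reflect surface binding and that the tracer does not use up the competitor. Both assumptions are reasonable here. The cold suppresses internalization and proteolysis, and even 10 nM aptamer is a thousandfold excess over pro-urokinase. The agreement between time points argues against slow equilibration creating the ranking, while the inactive control RNA argues against a general polyanion effect.

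You can conclude that both aptamers specifically inhibit pro-urokinase binding to U937 cells, presumably at the urokinase receptor, and that upanap-12 is about ten times more potent under these conditions, with IC50 values of roughly 10 and 100 nM. Report these as blocking potencies for this assay. They do not by themselves give dissociation constants, identify the binding sites or show that both aptamers reach complete inhibition, particularly as 500 nM is only five times the upanap-126 midpoint.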